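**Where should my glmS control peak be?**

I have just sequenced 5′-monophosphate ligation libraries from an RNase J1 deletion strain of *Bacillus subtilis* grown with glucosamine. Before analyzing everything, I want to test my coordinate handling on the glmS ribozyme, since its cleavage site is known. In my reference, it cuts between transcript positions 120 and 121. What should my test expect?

Most people would check 121 first, or expect no peak because the ribozyme leaves an unligatable 5′-hydroxyl. Set your test to expect a clear peak at 123 and almost nothing at 121.

In *B. subtilis* without RNase J1, an unidentified activity takes two nucleotides off that hydroxyl end, leaving a monophosphate that your adapter can join. The cut itself is still between 120 and 121, so don't adjust your code to erase the difference. To verify this, treat an aliquot with polynucleotide kinase before ligation, which should recover 121 too.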